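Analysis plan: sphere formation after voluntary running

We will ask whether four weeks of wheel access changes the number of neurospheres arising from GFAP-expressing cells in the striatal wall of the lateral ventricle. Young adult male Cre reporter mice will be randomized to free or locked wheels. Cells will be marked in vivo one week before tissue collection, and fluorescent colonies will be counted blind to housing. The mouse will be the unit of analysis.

The obvious way to mark these cells, electroporating GFAP-Cre, essentially misses the sphere-forming lineage in the adult mouse striatal wall. Both groups would score near zero whatever running does, and Nestin or CAG plasmids share the flaw.

We will therefore use tamoxifen induction in hGFAP-CreERT2;Rosa26-stop-Tomato mice, which labels full-sized spheres. Animals will receive two gavages at the approved dose in 9:1 corn oil:ethanol. Walls will be dissociated seven days afterward, cultured with 20 ng/ml EGF, and fed weekly with EGF and 2% B27.

Results will be attributed to GFAP-positive cells of the whole niche, since induction is not confined to the ventricular surface. Because the fraction of spheres labeled is unknown, total spheres will be reported alongside red ones, and unlabeled spheres will not be assigned to a lineage. Small clusters will be tabulated separately, with a passage at two weeks to expose transient colonies.

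The primary comparison between housing groups will be full-sized Tomato-positive spheres per viable cell plated, counted before passage and calculated for each mouse.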